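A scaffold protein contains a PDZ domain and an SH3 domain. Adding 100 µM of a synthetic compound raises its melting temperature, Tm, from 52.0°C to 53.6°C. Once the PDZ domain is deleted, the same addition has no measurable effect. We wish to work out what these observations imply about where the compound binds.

For independent sites present only in the folded protein, free ligand at concentration C contributes stabilization ΔΔG = RT Σ ln(1 + C/Kd,i). Small Tm shifts are roughly proportional to this sum. One pocket and many feeble, detergent-like contacts can therefore give identical shifts, and deletion can abolish either.

Hence, run 100 µM CHAPS on each construct, treating a matching pattern as inconclusive. Since Tm cannot count sites, assignment also requires an independent titration that saturates with plausible stoichiometry. Detergents favoring unfolded protein lower Tm instead, and findings vary among laboratories, so determine your own background's sign and size.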